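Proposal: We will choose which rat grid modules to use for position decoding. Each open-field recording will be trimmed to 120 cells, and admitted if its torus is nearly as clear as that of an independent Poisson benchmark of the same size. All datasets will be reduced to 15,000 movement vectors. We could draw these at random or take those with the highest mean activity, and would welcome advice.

Review: Unequal cell counts would be the usual objection, but trimming everything to 120 removes it.

My concern is that the benchmark and the candidates are different kinds of object, judged under a single processing choice. Performance at one setting can say little about performance at another, so such rankings may not survive in use. A polymer-based drug formulation, for instance, can release well in standard test fluid yet poorly at the greater acidity of a fed monkey's gut, probably because the drug crystallizes while trapped.

Here the selection rule is the test fluid. Random draws would show the benchmark at its best and the recordings near their worst, so you would discard usable modules.

Take the most active vectors for admission. That is where recorded grid cells reveal their torus, probably at peaks of shared oscillations, and random sampling largely erases it. Plain Poisson cells behave oppositely, however, so this choice also lowers your bar. Score both modules and benchmark under both rules, and calibrate admission against shuffles. Include a control in which all simulated rates follow one oscillation, with frequencies from your spike spectra, typically near 4 and 8 Hz. It should respond to selection as your modules do.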